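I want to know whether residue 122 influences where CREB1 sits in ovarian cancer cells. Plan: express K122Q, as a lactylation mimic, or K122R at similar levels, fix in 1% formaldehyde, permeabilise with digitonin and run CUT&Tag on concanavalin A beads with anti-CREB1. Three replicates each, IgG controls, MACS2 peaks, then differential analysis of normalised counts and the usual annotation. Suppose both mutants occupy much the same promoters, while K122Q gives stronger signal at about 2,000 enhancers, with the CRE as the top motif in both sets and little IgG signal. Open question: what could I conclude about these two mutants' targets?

The straightforward reading is that the mutants share their promoter targets, while K122Q has greater occupancy at about 2,000 enhancers.

Could glutamine simply make CREB1 stick to DNA indiscriminately? That would require a change in DNA recognition, yet residue 122 lies in the kinase-inducible region, far from the C-terminal basic leucine zipper that reads the sequence. Glutamine also removes a positive charge, which would hardly favour general attraction to DNA. Indiscriminate binding should spread signal across accessible chromatin and dilute the motif. Instead, the promoter pattern is preserved and the CRE ranks first in both sets. Similar expression makes a dosage explanation unlikely, and low IgG signal argues against background tagmentation.

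The straightforward reading holds. Both mutants occupy CRE-type targets, with largely common promoters and stronger enhancer occupancy in K122Q than in K122R. Residue 122 therefore influences where CREB1 accumulates, without evidently changing its sequence preference. This fits a role for lactylation as modelled by the mimic, and genes linked to those enhancers are the candidate K122Q-favoured targets.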